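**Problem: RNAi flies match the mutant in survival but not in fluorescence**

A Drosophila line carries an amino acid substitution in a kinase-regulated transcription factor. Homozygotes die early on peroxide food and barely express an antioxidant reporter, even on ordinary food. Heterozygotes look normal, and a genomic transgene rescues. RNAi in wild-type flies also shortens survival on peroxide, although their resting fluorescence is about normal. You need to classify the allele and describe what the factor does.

**Possible cause:** Weak RNAi could explain this, but so could a mutant protein that keeps repressing when signaling should make it activate. Such a gain of function can be recessive and rescuable. Survival cannot distinguish it from absence of the protein, because induction fails either way.

**First check:** Drive the RNAi in homozygous mutants, alongside wild type and matched controls lacking the hairpin. Confirm depletion. If fluorescence returns, the mutant product was suppressing it. Do not dismiss that result because the flies remain peroxide sensitive, since survival should rise only toward that of a null.

**Follow-up:**

1. Obtain two independent nulls. If both mutant homozygotes and mutant/null flies are worse than null homozygotes, the product is harmful.
2. Assay several endogenous targets in nulls and wild type, with and without peroxide. Failed induction shows a positive role.
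3. Cross a null into the kinase null. Recovery of low resting expression indicates repression when signaling is absent. Adding back the wild-type factor should undo it.

**When to report loss of function:** Do so if verified knockdown reverts nothing and the allele is no more severe than the null in any assay.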